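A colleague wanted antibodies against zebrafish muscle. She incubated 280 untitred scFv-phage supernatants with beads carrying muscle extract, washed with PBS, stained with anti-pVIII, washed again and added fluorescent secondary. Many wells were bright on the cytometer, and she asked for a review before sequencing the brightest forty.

Those forty may include clones that simply make abundant phage, because nonspecifically stuck particles stain too. Repeat the assay, adding anti-pVIII at 1 µg/mL directly to the bead and supernatant mixture, and wash only after an hour's shaking. Unbound phage probably consume surplus antibody, which can hold background down across titres while leaving binders detectable. Support for this is limited, so first try both orders on phage lacking scFv at 10^8 to 10^10/mL, plus a known binder if available. Adopt the order with the flattest, least variable background.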